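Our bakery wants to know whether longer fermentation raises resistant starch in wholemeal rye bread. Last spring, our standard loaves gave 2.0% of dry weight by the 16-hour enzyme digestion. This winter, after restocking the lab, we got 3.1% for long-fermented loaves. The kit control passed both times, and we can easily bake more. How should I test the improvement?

A t-test backed by passing controls is customary, but it would credit fermentation with any difference between pancreatic α-amylase lots. Another lot can double wheat wholemeal readings without appreciably affecting controls or purified starch. Whether bread or rye behaves likewise is unknown, so check directly.

Bake three independent batches per recipe, cool and store them identically, and assay them together using two lots, with all other reagents shared. Work out the long-fermented to standard ratio under each lot, since the breads might shift by different amounts. Claim only the improvement that both show.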